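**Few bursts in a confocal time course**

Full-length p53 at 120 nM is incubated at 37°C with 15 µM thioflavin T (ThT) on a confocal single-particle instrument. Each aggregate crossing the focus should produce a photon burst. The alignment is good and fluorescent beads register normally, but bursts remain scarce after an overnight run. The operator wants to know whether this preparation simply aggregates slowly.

The usual first response is to add more ThT, which may make matters worse. Whatever the detector, dye in the incubation can alter assembly. As little as 10 µM can hold back dilute p53, so the missing bursts may be aggregates that never formed.

**Remedy:** Restart with fresh protein and 1 µM ThT, made from a filtered stock checked by absorbance. That level makes single p53 aggregates visible by imaging without appreciably affecting growth, but confirm that your detector sees them.

**Confirmation:** Incubate matched samples with 0, 0.5, 1, 5, 10 and 15 µM dye. Just before reading, adjust them all to 15 µM, then compare burst frequency and brightness. A deficit relative to the sample grown without dye now indicates inhibition. Use the lowest concentration that gives detectable live bursts and no such deficit.

**If bursts stay scarce:** Reduce background, record for longer, and extend the incubation up to 72 hours. Incubate in the measurement chamber, since aggregates transfer poorly. Do not rescale the earlier data, because there is no established correction.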